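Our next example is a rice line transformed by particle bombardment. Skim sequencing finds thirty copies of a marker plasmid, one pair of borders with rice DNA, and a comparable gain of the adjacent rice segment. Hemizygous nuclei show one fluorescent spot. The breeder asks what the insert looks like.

You might draw thirty plasmid-rice repeats, but all those observations allow a second, plasmid-only array. Its two borders are easily missed, nearby spots merge, and depth estimates are rough. So apportion the copies first. Cut once inside the plasmid and probe a Southern blot for it. Tandem copies give plasmid-length bands, while interspersed copies give junction bands. Thirty times the junction bands' signal fraction estimates the mapped array. Then confirm with two-color fiber-FISH for plasmid and flank, scoring every plasmid-bearing fiber, especially those with no rice signal.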